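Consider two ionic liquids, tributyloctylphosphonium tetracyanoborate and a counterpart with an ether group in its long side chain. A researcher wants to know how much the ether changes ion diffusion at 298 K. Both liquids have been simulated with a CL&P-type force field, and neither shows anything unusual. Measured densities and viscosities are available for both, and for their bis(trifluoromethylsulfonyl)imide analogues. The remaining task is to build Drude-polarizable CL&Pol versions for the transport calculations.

Simulated diffusion coefficients arise from ions repeatedly escaping their neighbors. In a polarizable liquid, partial charges affect that escape twice, through direct Coulomb forces and through the dipoles they induce. A satisfactory fixed-charge run tests only the first effect. For tetracyanoborate, conventional CHELPG charges can pass that test and then make the anions aggregate in CL&Pol, leaving both ions about four to seven times too slow. Poorly fitted charges on the buried atoms are a plausible, unconfirmed cause.

Use atomic dipole moment corrected Hirshfeld (ADCH) charges for this anion. Optimize it, export the wavefunction, and request ADCH analysis in a program such as Multiwfn. The program evaluates q_A = Z_A − ∫w_A ρ dr, where Z_A is the nuclear charge, ρ the electron density, and w_A the atom's fraction of the summed free-atom densities. Each atomic dipole is then replaced with neighboring charges that reproduce it and add to zero. Average the corrected charges over equivalent atoms and impose q_B + 4q_C + 4q_N = −1, without scaling. Put them in the topology first and add Drude particles afterward, so each core–Drude pair retains its ADCH total.

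The next step matters just as much. Scale only the cation–anion Lennard-Jones well depths, and read the resulting pair coefficients to verify this. If cation–cation and anion–anion wells are also scaled, expect too low a density and diffusion some ten to twenty times too fast.

Before production, compare anion–anion radial distribution functions with and without polarization, looking for increased close contacts. Check density and, where measured, diffusion. Here viscosity provides a substitute: a tetracyanoborate should diffuse faster than its more viscous bis(trifluoromethylsulfonyl)imide analogue. A correct ether-versus-alkyl trend is insufficient, because faulty charges can preserve it. Investigate slow, clustered liquids by changing only the anion charges, and fast, underdense ones by examining the scaling.

This advice rests on few liquids at one temperature and does not make ADCH preferable for every anion.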